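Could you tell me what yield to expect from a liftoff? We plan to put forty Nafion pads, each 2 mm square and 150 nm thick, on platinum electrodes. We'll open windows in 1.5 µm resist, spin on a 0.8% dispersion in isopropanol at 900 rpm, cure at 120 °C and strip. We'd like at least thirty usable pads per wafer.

Your coating arrives as a liquid and loses nearly all its volume afterwards. Any wall meant to divide such a coating probably has to break the surface while the liquid can still flow apart. If it stays submerged until late in drying, a single sheet can set over it.

Your dispersion is about 0.3% solids by volume, so 150 nm of Nafion corresponds to roughly 50 µm of liquid, over thirty times your wall height. I can't give you a yield, and thin resist isn't proven to fail, but I would be prepared for torn edges and pads that leave with the waste.

For spin-cast Nafion, don't count on a tenfold margin over the dry film. Start with 15–20 µm of a resist such as AZ 4620, so that each pad dries in its own deep well. Keep your 900 rpm, spin for 3–10 seconds, and cure for 20 minutes in a convection oven. This rests on limited process experience, so run a coupon, confirm that the baked resist strips, and count missing or bridged pads to estimate your yield.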